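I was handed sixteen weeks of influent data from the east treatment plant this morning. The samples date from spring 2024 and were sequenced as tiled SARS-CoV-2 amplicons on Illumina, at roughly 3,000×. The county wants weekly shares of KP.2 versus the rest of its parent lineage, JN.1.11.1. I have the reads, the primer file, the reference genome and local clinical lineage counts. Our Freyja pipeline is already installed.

My main concern is what I fit against. Freyja gives each lineage one barcode, but real genomes carry further mutations, sometimes shared with a neighbor. Parent genomes could be counted as KP.2, or the reverse, and neither depth nor bootstraps would warn me. I'll use WEPP to fit individual genomes (haplotypes) and sum by lineage last.

1. I need the complete, lineage-labeled mutation-annotated tree covering that spring, including inferred ancestors. Gaps there could erode the benefit.
2. I'll mask bases below Phred 20 and alleles below 0.5%, and group haplotypes differing only at uncovered sites.
3. Reads are placed by parsimony, each weighted 1/[(1 + mismatches) × number of equally good placements].
4. A node scores its summed read weights times the square root of the genome fraction those reads cover. The best is selected and its reads subtracted from other scores, repeating for up to 300 nodes.
5. Neighbors bring the pool to about 5,000. The fit minimizes depth-weighted absolute differences between observed and predicted allele frequencies.
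6. Haplotypes under 0.5% merge into their nearest candidate, rarest first, before refitting. Dropping them together could erase a real cluster.
7. Neighbors within two mutations of survivors are added, and fitting and pruning repeat until stable, for ten rounds at most.
8. I'll sum into nonoverlapping groups, including aliased descendants, and pool groups spanned by indistinguishable haplotypes.

Then I'll flag alleles with weighted residuals over two standard deviations from the mean, depth above 60% of average, and frequency error above half the observed frequency. They could mean missing variants, poor selection or artifacts.

Ideally I want median Phred of at least 38 and over 25× per haplotype, so my depth supports haplotypes down to about 1%. Finally, I'll compare with clinical proportions, allowing roughly a week's lag, and test this split on simulated mixtures of real genomes, since lineage roots would hide the problem.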